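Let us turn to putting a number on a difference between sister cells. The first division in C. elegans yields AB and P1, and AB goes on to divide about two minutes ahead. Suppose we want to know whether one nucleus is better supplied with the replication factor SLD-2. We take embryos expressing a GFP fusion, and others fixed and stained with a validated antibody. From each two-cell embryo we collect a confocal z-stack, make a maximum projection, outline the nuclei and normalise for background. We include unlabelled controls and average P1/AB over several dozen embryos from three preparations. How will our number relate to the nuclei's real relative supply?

The first consideration is what a projected pixel represents. Each retains the brightest value along its column, and a nucleus is several times thicker than a confocal section. Mean projected intensity therefore tracks the concentration of SLD-2 rather than the total number of molecules. Concentration is a reasonable meaning of supply, since it governs binding to replication origins, although totals would also require nuclear volumes. Projection also selects upward noise, and any residual background pulls the ratio towards one. For a clear nuclear signal with background treated in the same way, this effect should be modest.

Timing deserves a closer look. AB runs ahead, so a snapshot could compare nuclei at different stages of import or catch AB losing protein as its envelope breaks down. However, both nuclei form at the same division and spend most of the two-cell stage in S phase. The two-minute lead is a small part of a cycle lasting roughly fifteen minutes and is most conspicuous at mitotic entry. To produce a substantial average difference, nuclear levels would have to change steeply through much of interphase, or the sample would have to be rich in late embryos. Neither is likely to dominate among embryos with two intact interphase nuclei, and those showing AB condensation or envelope breakdown are readily set aside.

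Labelling could also mislead if GFP altered localisation or fixation affected antibody access. These errors have unrelated causes, so they are unlikely to give the same false asymmetry in both preparations.

The averaged P1/AB value should therefore be a fair estimate of relative nuclear SLD-2 concentration during interphase, perhaps slightly compressed towards one. A value reproducibly below one by both methods means that AB is better supplied, a value above one favours P1, and a value near one indicates similar supply.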